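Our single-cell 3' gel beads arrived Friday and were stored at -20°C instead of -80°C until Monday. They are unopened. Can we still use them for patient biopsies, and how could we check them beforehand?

They may well work after one weekend at -20°C, but I wouldn't use them on irreplaceable biopsies without the manufacturer's advice and a successful test run.

1. Keep them at -80°C, label the box, and avoid any extra thaws.
2. Check the freezer log and whether it is frost-free, since defrost cycles add risk.
3. Send technical support the lot number, chemistry version, and time at -20°C. Ask whether their stability data cover this and whether they will replace the beads.
4. Split one expendable suspension, such as PBMCs with over 90% viability, between suspect and properly stored beads. Target about 2,000 to 3,000 cells each and keep all other reagents identical.
5. Look for a uniform emulsion and comparable cDNA yield and size distribution. Stop if the suspect beads are clearly worse.
6. Sequence both to about 20,000 reads per cell, then compare cell recovery, valid barcodes, and genes and UMIs per cell at matched depth. A normal emulsion alone doesn't show that the oligos work.

If the results agree within your usual replicate variation, using the beads is reasonable. If testing costs more than replacement, keep them for pilot work.

Should a biopsy arrive first, borrow beads of the same chemistry version, or cryopreserve the sample using a method already tested on that tissue.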